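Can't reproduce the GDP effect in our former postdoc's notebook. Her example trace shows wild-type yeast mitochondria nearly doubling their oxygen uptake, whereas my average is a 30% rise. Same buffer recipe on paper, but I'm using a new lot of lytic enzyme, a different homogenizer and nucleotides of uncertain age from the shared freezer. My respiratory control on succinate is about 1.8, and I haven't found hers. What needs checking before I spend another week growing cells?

Check first whether her example was the first trace from a fresh prep. With 1 mM GDP, that trace can show a doubling, while later aliquots settle near your 30% for hours. Sort her traces and yours by run order and time since isolation, since either may matter, and compare first and later traces separately. If they match, nothing needs fixing.

If a gap remains, coupling may explain part of it. GDP works by generating ADP through nucleoside diphosphate kinase, so a respiratory control of 1.8, while respectable for yeast on succinate, caps your rise near 80%.

1. Make fresh, neutralized ATP and GDP, and check their concentrations by UV absorbance. ADP in old ATP can raise the baseline, and degraded GDP weakens the response. Confirm that magnesium is present, since the kinase needs it.
2. Suspect a harsher isolation next. The new enzyme or homogenizer could weaken coupling or break the outer membrane, releasing the kinase. A rise above roughly 20% with 10 µM cytochrome c during ADP-stimulated respiration indicates damage. If so, stop digestion as soon as spheroplasts form and use fewer strokes.
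3. Her example may simply be her best. Compare strain, carbon source, harvest density and order of additions, as glucose repression matters considerably.

Then use one small prep. Run fresh GDP immediately, record that trace separately, and repeat until two consecutive responses agree. Only then compare old and fresh nucleotides, ending each trace with saturating ADP. If fresh stocks close the gap, you're done. A settled GDP response well below ADP can be normal, so suspect lost kinase or insufficient magnesium mainly if the first was weak too. If ADP alone also gives only a modest rise, work on growth and isolation, starting with lactate-grown, mid-log cells.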